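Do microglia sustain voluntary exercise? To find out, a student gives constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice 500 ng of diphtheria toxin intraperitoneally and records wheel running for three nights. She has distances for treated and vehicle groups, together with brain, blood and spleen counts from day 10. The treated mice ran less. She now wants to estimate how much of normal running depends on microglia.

Most people would subtract the group means and assign the difference to microglia. To see what that assumes, consider how a cell count arises:

Count at harvest = starting count − cells killed + net replacement.

Killing requires the receptor, which appears wherever Cre has removed the stop cassette and Cx3cr1 is active. Adult lung interstitial macrophages strongly express both drivers, so they qualify. The first step is therefore to screen both genes across organs and collect candidate tissues, always including lung. Favor cells with current Cre protein and high Cx3cr1 activity, since a lineage label records only past recombination.

Killing also depends on exposure and sensitivity. These lung cells succumb at around a tenth of a microglia-reducing dose, possibly because microglia are sheltered or less sensitive. Thus the student probably removed lung cells too. To separate the responses, test single injections of 0, 50, about 150 and 500 ng per mouse, with toxin-treated receptor-negative littermates. Increase or repeat dosing only if too many microglia remain.

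Replacement cancels low-dose lung losses in about a week, so a normal late count proves little. Sample brain and periphery together on days 1, 3 and 7 and across the running period.

Pooling populations also hides losses. From live CD45-positive lung cells, separate the plentiful F4/80-positive, CD11c-high alveolar macrophages. Within the remaining low-side-scatter, CD11b-positive, F4/80-positive cells, count CD64-positive interstitial macrophages by CD206 subset and CD64-negative monocytes by Ly6C subset. Track inflammation through neutrophils and eosinophils.

Finally, compare absolute numbers across doses. If none isolates microglia, put a low-dose group on the wheels, after verifying lung depletion and intact microglia for the whole recording. Reduced running there argues against a purely microglial explanation. Subtracting that group still leaves other high-dose effects, such as lung monocyte loss, in the estimate.

Whether lung macrophage loss affects running is unestablished. The dose ratio is also approximate, so remeasure it for each driver, route and lot.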